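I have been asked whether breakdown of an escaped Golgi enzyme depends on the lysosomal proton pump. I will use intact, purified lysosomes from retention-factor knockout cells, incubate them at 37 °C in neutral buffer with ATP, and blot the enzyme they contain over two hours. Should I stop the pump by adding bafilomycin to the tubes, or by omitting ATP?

Either could change my band by a second route. That is how valinomycin misleads in vesicle assays: it relieves the voltage opposing an enzyme but can also slow the enzyme directly. In cells, lengthy bafilomycin treatment can rescue a protein like mine in the Golgi, seemingly by blocking export, so protection needn't mean that digestion was the step affected.

For that to happen, there must be a Golgi supplying cargo. My tubes have none, and the enzyme is already inside the lysosomes. Omitting ATP, meanwhile, would stop every ATP-dependent process present. I'll use 100 nM bafilomycin against a solvent control and compare the decay curves.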